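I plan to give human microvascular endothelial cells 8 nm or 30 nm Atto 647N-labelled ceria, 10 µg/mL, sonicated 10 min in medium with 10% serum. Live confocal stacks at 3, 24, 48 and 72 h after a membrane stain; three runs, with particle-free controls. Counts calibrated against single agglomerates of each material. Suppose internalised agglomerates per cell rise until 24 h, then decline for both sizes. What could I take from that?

Both sizes are taken up, and after about 24 h the load per cell falls because dilution or loss outpaces further uptake. Cell division is the likeliest contributor, since each doubling roughly halves the load while uptake slows as the available particles are depleted. The decline alone does not demonstrate export or breakdown, so count cells at each time and see whether the total internalised signal is conserved.

Could the dye make the ceria toxic enough to cause the fall? That is unlikely, because it is a minor surface addition, 10 µg/mL in serum is a modest dose, and substantial cell loss would be visible against your particle-free controls.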